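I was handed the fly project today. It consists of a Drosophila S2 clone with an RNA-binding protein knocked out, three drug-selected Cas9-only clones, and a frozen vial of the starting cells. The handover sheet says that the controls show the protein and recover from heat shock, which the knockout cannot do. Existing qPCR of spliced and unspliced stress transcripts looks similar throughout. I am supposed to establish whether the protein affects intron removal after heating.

My first thought is to write up a negative, but what dose have we actually tested? Recovery might take very little protein, and a band only shows that some is there. If these controls sit far below the starting cells, I could be comparing too little with none.

So the vial gets thawed first. I will heat parental cells and all the clones together, then quantify the protein on one membrane against a parental dilution series, with loading and heat shock markers. I know of no evidence that fly clones run low, and the evidence elsewhere is slight, but everything else depends on this number.

Next I will measure spliced/(spliced + unspliced) in the parent, the knockout and whichever controls match the parent, including any established targets. If the parent stands apart from the clones, I need graded rescue up to its level before blaming dosage. Brief RNAi in parental cells will check for adaptation.

For now, I can say only that the clones look alike and that a role at normal expression remains open.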